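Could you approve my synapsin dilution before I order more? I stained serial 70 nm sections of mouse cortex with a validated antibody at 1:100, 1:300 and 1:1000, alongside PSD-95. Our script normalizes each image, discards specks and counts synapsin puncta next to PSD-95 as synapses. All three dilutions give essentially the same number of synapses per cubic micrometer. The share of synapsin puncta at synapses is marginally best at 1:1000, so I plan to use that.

Go ahead with 1:1000. Choosing by the share of puncta at synapses misleads when dilution removes synaptic and nonsynaptic puncta together, leaving the share steady while synapses go undetected. That loss would show up as fewer detected synapses per unit volume, and yours holds across the whole series.

Your preferred dilution therefore finds just as many synapses with the least antibody. Its slight lead in share may be noise, but the saving is reason enough. Base your order on 1:1000 and keep the same staining and detection settings.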